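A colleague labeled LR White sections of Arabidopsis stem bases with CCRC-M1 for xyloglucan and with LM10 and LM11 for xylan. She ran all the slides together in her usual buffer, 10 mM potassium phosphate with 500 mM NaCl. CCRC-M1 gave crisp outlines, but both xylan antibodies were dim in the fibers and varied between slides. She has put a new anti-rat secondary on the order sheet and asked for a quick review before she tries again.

The buffer should be tested before the secondary is replaced. Although 500 mM NaCl is common for CCRC antibodies, it can make LM and JIM antibodies bind inconsistently, probably by weakening their hold on the glycan. Because CCRC antibodies come from mouse and the others from rat, this looks just like a failed anti-rat secondary. Her crisp CCRC-M1 images do not show that the buffer suits LM10 or LM11.

She should repeat the work as follows.

1. Make two batches of 10 mM potassium phosphate, pH 7.2, one with 500 mM NaCl (29.2 g/L) and one with 100 mM (5.84 g/L).
2. Keep CCRC-M1 on its own slides at 500 mM.
3. For LM10 and LM11, use 100 mM for every buffer wash and for diluting the secondary, since the bound primary sits in that solution throughout the incubation. Matching the block and primary diluent is a sensible extra precaution.
4. Label replicate adjacent sections with the LM antibodies at 500 mM, keeping lots, dilutions, times and exposure identical.
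5. Include known positive tissue and no-primary controls in both buffers, because less salt may mean more background.

If specific labeling returns at 100 mM, salt was limiting and the first xylan images need replacing. If the positive tissue is dim in both buffers, she has reason to check the secondary and the primaries. If it is bright at 100 mM while her stems stay dim, her stems have few accessible epitopes, which could reflect masking or substitution even where xylan is plentiful.

The advice rests on one laboratory's experience, and individual antibodies may tolerate high salt, so the paired sections are worth cutting. Afterward, she should hold each antibody's buffer constant across all the stems she compares and report it.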